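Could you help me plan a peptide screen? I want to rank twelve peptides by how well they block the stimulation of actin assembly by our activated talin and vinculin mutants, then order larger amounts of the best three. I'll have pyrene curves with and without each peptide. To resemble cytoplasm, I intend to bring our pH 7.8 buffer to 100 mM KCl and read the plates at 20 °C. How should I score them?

Change the conditions first, or you will have no stimulation to block. At your temperature and pH, the pair stops nucleating by 75 mM KCl. Keep 100 mM, but work at 37 °C and pH 7.0, adjusted warm, where it stimulates polymerization strongly. Compare actin alone, each protein and both there, and confirm the batch's activity in 25 mM KCl at 20 °C and pH 7.8. Then calculate how much the pair raises the maximum rate above matching actin-only wells, with and without each peptide. Order the three that shrink that increase most in the warm buffer.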